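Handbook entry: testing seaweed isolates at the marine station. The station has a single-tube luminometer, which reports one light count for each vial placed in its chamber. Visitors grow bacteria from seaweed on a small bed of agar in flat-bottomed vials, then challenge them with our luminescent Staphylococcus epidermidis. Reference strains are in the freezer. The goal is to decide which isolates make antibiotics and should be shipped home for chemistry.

A quick run with an agar overlay can label a potent producer inactive. Poorly diffusing antibiotics may never reach the cells against the vial wall, and the luminometer counts their glow with everything else. When full signal is a thousand times background or more, 1% remaining light is enough to lose a hit.

1. Grow isolates in triplicate for seven days, humidified at 30°C if they tolerate it, so slow producers have time. Keep reporter-free copies for recovery.
2. Subculture overnight reporter 1:100 in LB at 37°C to an OD600 of 0.4, then adjust to 5 × 10^7 CFU/mL for a consistent inoculum.
3. Dilute 1:100 into nutrient broth and add a volume equal to the agar bed. This step matters most, because liquid lets the antibiotic reach cells that agar would shelter.
4. Prepare reporter-only vials, reporter-free blanks, known nonproducers and a known hydrophobic-antibiotic producer. The procedure comes from limited microplate work, so these must show that it suits our vials and reporter.
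5. Incubate humidified at 30°C. Read at 24 hours and again at 48 for slower producers.
6. Call hits only at or below blank mean + 4 × blank standard deviation (SD). Competition alone can reduce light substantially, so relaxing this limit mostly admits nonproducers. Verify that it separates the reference strains.
7. Calculate Z′ = 1 − 3(reporter SD + blank SD)/(reporter mean − blank mean), aiming above 0.5 for good separation. Image some vials in darkness, since counts cannot reveal rims.
8. Serially dilute the reporter to find the density at the threshold. A dim strain can go undetected at millions of cells per milliliter, so darkness does not prove death.
9. Check hits for strong acidification, which mimics production, and confirm by inhibition zones or extracts in broth. Treat inconsistent hits cautiously. Report yes or no, because this prescreen misses weak producers and cannot rank potency.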